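What is really in a "negative" population? For cardiac fibroblasts sorted soon after a mouse heart attack, it includes many activated cells. They already contain the activation protein, but its fluorescent reporter is still dark, probably because it responds more slowly.

For young cortical neurons left unmarked after tracing descending axons, it includes an early-born cohort that small injections fail to label. Counting these with the forebrain-projecting class can invert the apparent birth sequence. Each time, the method reaches only part of its target, and the rest is mistaken for something else.

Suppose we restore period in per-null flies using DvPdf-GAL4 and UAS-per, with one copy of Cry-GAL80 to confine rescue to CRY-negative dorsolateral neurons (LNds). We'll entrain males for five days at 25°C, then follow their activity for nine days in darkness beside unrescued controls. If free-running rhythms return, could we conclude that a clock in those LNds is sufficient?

Our "CRY-negative" population is likewise defined by a tool's reach. GAL80 corresponds to the reporter or tracer, and any CRY-positive neurons that it misses will get a working clock. They could restore rhythms while the LNds took the credit. A later time point can fix the heart sort, but we have no such assurance here, where the probable problem is too little GAL80 relative to GAL4.

The conclusion wouldn't follow. This pairing spares the four PDF-positive small ventrolateral neurons (s-LNvs), although they contain CRY. It removes the fifth s-LNv and the CRY-positive LNd, while the CRY-negative LNds appear to remain.

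1. Image the same combination and copy number with UAS-GFP, beside siblings lacking GAL80.
2. Identify cells by PDF and CRY staining. Score projections as well as cell bodies, especially the PDF-positive dorsal projection.
3. Describe the present genotype as rescuing PDF neurons plus CRY-negative LNds.
4. To test the LNds alone, add Pdf-GAL80, confirm by imaging that PDF neurons lose expression, and repeat the rescue.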